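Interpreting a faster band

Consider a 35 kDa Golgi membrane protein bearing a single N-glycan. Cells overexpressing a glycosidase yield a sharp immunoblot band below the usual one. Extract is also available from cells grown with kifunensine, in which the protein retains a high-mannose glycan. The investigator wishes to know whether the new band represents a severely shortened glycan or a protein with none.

Run complete Endo H and PNGase F digests of the kifunensine extract in neighbouring lanes, with the unknown beside the latter. These supply standards with one GlcNAc and no sugar, respectively. Mass alone suggests that they should coincide, but the 203 Da remnant can produce a visibly higher band at this protein size. Such separation is not established for proteins generally, so require it on repeat gels. Only then does a match to the PNGase F standard favour absence of sugar over a single residue. Overlapping standards leave the question open.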